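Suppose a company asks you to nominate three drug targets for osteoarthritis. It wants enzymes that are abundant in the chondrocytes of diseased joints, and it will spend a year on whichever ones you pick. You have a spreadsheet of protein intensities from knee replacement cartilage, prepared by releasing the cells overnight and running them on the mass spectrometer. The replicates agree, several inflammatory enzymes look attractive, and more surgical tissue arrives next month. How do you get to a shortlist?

Begin by asking when those enzymes were made. The cells were alive throughout digestion, and isolation itself raises NOS2, MMP3 and HMOX1, the last by as much as a hundredfold or so. Your replicates can agree because they all spent the same night in collagenase. Hurrying and blocking translation will still leave signaling and degradation running.

So build the shortlist from next month's tissue. Put fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C before any enzyme touches them. That is the step to remember. Wash in PBS, then digest at 37°C with 0.1% pronase for an hour and 0.1% type I collagenase overnight. The cells still come out, and SDS lysis, S-Trap digestion and data-independent acquisition give you about 7,000 proteins.

For several donors, also fix half the material only after digestion. Distrust any candidate that is abundant only in that half. Finally, stain intact sections for your finalists, because these cells approximate the native state and have not been validated against an undigested proteome.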